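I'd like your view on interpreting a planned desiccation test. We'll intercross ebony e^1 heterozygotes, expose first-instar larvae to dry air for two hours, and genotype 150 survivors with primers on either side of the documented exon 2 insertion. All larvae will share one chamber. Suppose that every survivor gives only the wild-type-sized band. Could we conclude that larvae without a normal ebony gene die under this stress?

Unequal exposure would be a common objection, but your genotypes are mixed together in one chamber, so it is unlikely to favour any of them.

The weaker link is that you would be inferring death from the absence of a band pattern, and that pattern is predicted from documentation alone. If a stock's actual lesion differs from the documented one, a genotype can vanish from the gel while the animals are alive and well.

Your survivors might therefore include the usual quarter of homozygotes and half of heterozygotes, all reading as wild type. You would report lethality even if drying had no selective effect.

So you couldn't conclude that yet. The insertion annotated in exon 2 of e^1 is an undependable marker, since mutant stocks can give normal-sized products across it. Why is unknown, and results aren't consistent among laboratories, so check yours. Amplify from dark homozygous adults before starting. A wild-type-sized band would disqualify the assay, though it wouldn't show that the allele is functional. In that case use e^11, with its confirmed deletion of around 500 bp and no detectable protein, outcrossed to your control background for about six generations. Put primers beyond both breakpoints, verify two bands in known heterozygous larvae, and establish that unstressed siblings approach 1:2:1. Then compare the survivors against those siblings.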